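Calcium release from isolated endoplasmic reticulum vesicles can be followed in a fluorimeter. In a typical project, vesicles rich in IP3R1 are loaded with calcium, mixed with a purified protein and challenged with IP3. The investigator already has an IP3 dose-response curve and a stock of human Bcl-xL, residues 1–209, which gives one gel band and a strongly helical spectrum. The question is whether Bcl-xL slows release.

This stock cannot settle the question, because it lacks the C-terminal membrane anchor. Without that anchor, Bcl-xL can leave IP3R1 unaffected at concentrations where the whole protein inhibits. Purified Bcl-2 tolerates the deletion, but tolerance does not carry over between relatives.

1. Produce residues 1–233 as the main reagent. An N-terminal His6 tag leaves the anchor free and can stay attached.

2. Verify the tail by intact mass or isoelectric focusing. Soluble material from E. coli can be clipped while still binding nickel and looking normal by SDS-PAGE. If it is clipped, turn to inclusion bodies or cell-free synthesis with nanodiscs.

3. Test membrane activity independently. Add about 8–500 nM Bcl-xL to dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim, and divide each release value by that obtained without Bcl-xL. Expect half-inhibition in the tens of nanomolar, whereas anchorless protein may need several micromolar. Spectra and melting curves cannot replace this step, since the truncation folds well and can be the more stable form.

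4. Pick a submaximal IP3 concentration from the vesicles' own dose-response curve, as strong stimulation can override inhibition. Include a threshold concentration too, because whether Bcl-xL also sensitizes the receptor is unresolved.

5. Measure initial release rates with 0.1, 0.3 and 1 µM full-length protein, matched vehicle and the old stock. Use purified anchorless Bcl-2 as a positive control.

6. Check specificity with full-length K87D Bcl-xL, which should leave release near baseline. This mutant is less stable and somewhat weaker against Bax, so confirm that it still protects liposomes.

If full-length Bcl-xL and anchorless Bcl-2 slow release while the old stock does not, Bcl-xL requires its anchor in this assay. That comparison is worth making because the existing channel evidence is narrow. It will not reveal how the anchor acts or whether it is needed in living cells.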